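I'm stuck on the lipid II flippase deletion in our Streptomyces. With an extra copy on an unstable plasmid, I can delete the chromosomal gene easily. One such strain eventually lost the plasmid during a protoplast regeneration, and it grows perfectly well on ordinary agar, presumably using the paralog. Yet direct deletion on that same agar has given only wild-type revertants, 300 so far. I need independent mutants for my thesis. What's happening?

Most likely the mutant struggles to arise on ordinary agar, and the high-sucrose regeneration medium got yours through. A wall mutant with a backup enzyme can be unrecoverable on a medium where it grows normally once established. That's unproven for your flippase, but the easy deletion with an extra copy shows that your construct works.

1. It may have adapted without mutation. High sucrose and magnesium could protect cells or help the paralog take over, though the mechanism is uncertain. In that case, sucrose medium should readily give mutants with clean genomes.
2. It may have acquired a suppressor, perhaps one raising expression of the paralog. Sequence it alongside its plasmid-bearing ancestor, checking for amplifications as well as point mutations. If you find a candidate, recreate it in the parent or overexpress the paralog, then retry the deletion.
3. It may still carry the gene, through plasmid integration or recombination. Exclude this first with a PCR internal to the gene, since loss of resistance isn't proof.

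I'd move the direct deletion to R2YE or LPMA, a soft agar with 20% sucrose, magnesium and horse serum. Keep several independent single crossovers on it through passaging and screening, since the gene is lost at the second crossover. Allow two weeks for colonies, and confirm by PCR that no intact copy remains.

In parallel, repeat the route that worked. Make four to six independent deletions with the plasmid present, and keep the lineages separate. Grow each without plasmid selection, then split it three ways: regenerate protoplasts on R2YE, plate fragmented mycelium on R2YE, and plate the same mycelium on ordinary agar. Score a few hundred colonies from each for plasmid loss, including small, late ones. Run the wild type carrying the plasmid alongside, because protoplasting itself promotes curing.

Frequent loss on both R2YE arms means the medium is enough, while frequent loss only after protoplasting implicates regeneration itself. Rare loss compared with the control suggests suppressors. Freeze each mutant immediately and move it promptly to ordinary agar, as prolonged osmotic stress can select wall-deficient variants. Sequence one per lineage.

If none appear, use an inducible copy or CRISPRi for depletion. That gives you independent strains for the thesis, and any escapers may reveal the bypass.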